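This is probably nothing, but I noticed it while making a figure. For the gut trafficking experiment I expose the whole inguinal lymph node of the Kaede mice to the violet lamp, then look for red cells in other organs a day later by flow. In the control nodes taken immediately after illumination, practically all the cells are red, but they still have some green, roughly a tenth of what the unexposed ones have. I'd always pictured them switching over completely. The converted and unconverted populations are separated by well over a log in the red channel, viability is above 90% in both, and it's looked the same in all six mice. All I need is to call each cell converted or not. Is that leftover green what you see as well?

Yes, that leftover green is normal for Kaede, and your conversion sounds good. Illumination rarely switches every molecule, so a converted cell is usually bright red with a little green. With over a log of separation, good viability and the same result in six mice, I wouldn't change the exposure. More violet light would only risk damaging the node.

Expect the cells to be greener a day later, because they keep making new green Kaede while the red slowly turns over and is diluted by any division. Your migrants will therefore be double positive, so call them on red signal without requiring them to be green negative. Plot red against green and draw the gate above the diagonal formed by the same organ from an unexposed Kaede mouse, which accounts for both green spillover and that tissue's autofluorescence.

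For the figure, the node taken immediately after illumination makes a good control panel alongside an unexposed one. Give the percentage of cells in the red gate as your conversion efficiency, and note in the legend that converted cells retain some green fluorescence.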